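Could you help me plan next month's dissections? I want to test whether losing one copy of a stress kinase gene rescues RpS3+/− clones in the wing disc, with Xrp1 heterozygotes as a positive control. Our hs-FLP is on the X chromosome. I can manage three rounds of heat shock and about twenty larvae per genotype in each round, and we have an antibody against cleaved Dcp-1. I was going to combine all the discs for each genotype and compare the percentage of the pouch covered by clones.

The most valuable change is to sort your larvae by sex. Male discs have much lower Minute coverage, often so much that nearly any male falls below nearly any female. If your kinase sample happens to contain more daughters than the control, you could see a convincing rescue that the gene had no part in.

1. Identify males before dissection by their large, translucent gonads. With twenty larvae per group, I would use only females throughout. If you want both sexes, take them from the same vials and analyse them apart.
2. Apply that rule to the Xrp1 heterozygotes too. The gap appears smaller in that background, but it remains.
3. Include all three genotypes in every round, and compare each with that round's same-sex control. Coverage varies between heat shocks, so keep round as a factor in the analysis.
4. Outline the clones and the pouch, and divide the first area by the second.
5. Use your antibody to get a separate measure of competitive death. Collect stacks right down to the basal side, where dying cells gather. Divide positive loser cells by all loser cells within 8 µm of winners, then repeat for clone centres. The sexes do not detectably differ in border death, which shows why area alone cannot measure killing.
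6. Judge the kinase on both results. A coverage change with steady border death points towards growth. Less border death is informative even if coverage stays put, as can happen when apoptosis is inhibited.
7. If your X-linked FLP worries you, compare the sexes using neutral clones, then using Minute clones made with autosomal FLP. You should expect a gap only in the Minute clones, which makes FLP dosage an unlikely explanation.

This sex effect rests on one laboratory's work, so measure its size in a spare control vial. Its cause is unknown and may be intrinsic growth. Describe it as lower coverage in males, without claiming fiercer competition or extending it to other tissues or competition types.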